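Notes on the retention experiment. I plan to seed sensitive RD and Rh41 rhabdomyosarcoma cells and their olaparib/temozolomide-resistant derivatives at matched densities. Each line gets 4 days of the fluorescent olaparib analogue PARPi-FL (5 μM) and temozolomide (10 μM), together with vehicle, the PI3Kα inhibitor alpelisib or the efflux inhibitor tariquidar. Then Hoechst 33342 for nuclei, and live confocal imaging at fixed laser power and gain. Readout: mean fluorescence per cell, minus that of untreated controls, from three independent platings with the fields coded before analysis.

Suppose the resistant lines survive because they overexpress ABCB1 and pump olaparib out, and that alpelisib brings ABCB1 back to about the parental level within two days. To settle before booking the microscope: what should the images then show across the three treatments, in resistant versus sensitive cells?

PARPi-FL enters cells passively and binds nuclear PARP, so its signal reflects the balance of entry, binding and efflux. Could the fluorophore make it a poor stand-in for olaparib? The dye replaces a peripheral group and leaves the PARP-binding core intact. Any shift in potency applies to every arm, and I am measuring retention. The tag would have to stop ABCB1 from transporting the molecule to change the pattern. That is unlikely for a lipophilic BODIPY conjugate, and the tariquidar arm tests it directly.

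With vehicle, resistant RD and Rh41 cells should be clearly dimmer than their sensitive parents. Tariquidar blocks the pump and should raise their fluorescence to about the parental level. Alpelisib should do much the same, because ABCB1 is back to baseline by day 2, leaving two more days for a probe that equilibrates within hours. Sensitive cells, with little ABCB1 to inhibit, should be bright under all three treatments.

I can book the microscope, expecting a gap with vehicle that largely closes with either inhibitor.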